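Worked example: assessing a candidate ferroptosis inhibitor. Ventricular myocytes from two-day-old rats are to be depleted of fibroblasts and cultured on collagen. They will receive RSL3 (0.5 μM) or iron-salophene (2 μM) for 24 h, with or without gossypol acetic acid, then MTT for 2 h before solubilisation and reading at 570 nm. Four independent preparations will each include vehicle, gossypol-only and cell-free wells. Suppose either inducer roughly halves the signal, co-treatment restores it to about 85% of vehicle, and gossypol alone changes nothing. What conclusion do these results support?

MTT reports the reducing activity of the whole well, so I'd first ask whether gossypol could raise the signal without saving any cells. It is a polyphenol that could reduce the dye directly, and it can alter cellular metabolism. But it would need to supply 35% of the vehicle signal, or make the surviving cells about 70% more active. The unchanged gossypol-only wells argue strongly against either, and the cell-free wells cover background. Extra fibroblast growth is also unlikely to fill that gap in depleted cultures over 24 hours. If gossypol weren't protective, the co-treated wells should have stayed near 50%.

Next, MTT can't tell ferroptosis from apoptosis, necrosis or necroptosis, and either inducer might cause some mixed death. To overturn the reading, though, other pathways would have to account for most of the rescued loss with both compounds. RSL3 at 0.5 µM is a conventional dose for GPX4 inhibition, with off-target killing more of a concern at higher concentrations. Iron-salophene is less clean, but it promotes lipid oxidation by a different route, making ferroptosis the simplest common explanation. Some other death could sit within the unrescued 15% without changing that.

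Finally, gossypol can bind iron, so it might blunt iron-salophene by interacting with the complex. That wouldn't explain protection against RSL3 unless it also limited cellular iron or lipid radicals, and both are legitimate ways of inhibiting ferroptosis.

The results support the conclusion that gossypol acetic acid substantially protects neonatal rat ventricular myocytes against two distinct ferroptosis inducers, preventing about 70% of the loss in MTT signal, with no detectable toxicity of its own at this dose. That is good evidence for it as a candidate ferroptosis inhibitor. It doesn't identify the mechanism or establish selectivity. A ferrostatin-1 comparison and a lipid peroxidation measurement would be the natural next steps to confirm the pathway.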